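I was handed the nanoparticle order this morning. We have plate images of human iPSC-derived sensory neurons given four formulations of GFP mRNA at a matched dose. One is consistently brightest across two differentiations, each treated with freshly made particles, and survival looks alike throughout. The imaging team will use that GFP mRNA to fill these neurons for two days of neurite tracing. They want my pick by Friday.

Does this screen measure what the team needs? I would distrust the ranking if the particles were going on to carry Cas9 mRNA and a guide. Performance depends on cargo, so a much brighter formulation can be the poorer editor, and I would have to compare indels before discarding anything.

Here, though, the transcript we screened is the transcript they will use, in the same neurons, and fluorescence is the goal. The lead repeats without costing viability. I will order the brightest formulation.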